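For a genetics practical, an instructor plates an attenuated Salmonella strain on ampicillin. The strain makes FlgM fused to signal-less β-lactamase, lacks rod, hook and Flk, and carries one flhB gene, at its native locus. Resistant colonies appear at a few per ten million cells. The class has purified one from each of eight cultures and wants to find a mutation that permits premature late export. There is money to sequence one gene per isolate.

Sequence flhB. Mutations in secY that send the reporter through Sec, and partial defects in the FliPQR pore, become prominent when a second flhB copy hides the common recessive class. This strain has only one copy, so that class remains selectable and should outnumber the rare ones by roughly a hundredfold or more. There is no reason to begin by sorting every isolate by export route. Amplify flhB, compare it with the parental gene, and move a candidate allele into the parent to confirm that it confers resistance.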